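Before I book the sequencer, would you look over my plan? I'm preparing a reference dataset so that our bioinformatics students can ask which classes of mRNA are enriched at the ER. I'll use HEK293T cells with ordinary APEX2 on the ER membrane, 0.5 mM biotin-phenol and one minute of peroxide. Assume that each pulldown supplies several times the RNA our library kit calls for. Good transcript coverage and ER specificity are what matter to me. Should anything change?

Your plan is sound. The 0.5 mM dose limits RNA yield in these cells, and when more material is needed, 5 mM biotin-aniline with a 10-second pulse supplies it. Your pulldowns, however, already exceed what the libraries take. The benefit of switching is quantity, and ER sequencing coverage and specificity are no better than with the enzyme and probe you have. Load 0.5 mM biotin-phenol for 30 minutes at 37°C, add 1 mM peroxide for one minute, and quench, extract and capture as usual. Go ahead and book the run.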